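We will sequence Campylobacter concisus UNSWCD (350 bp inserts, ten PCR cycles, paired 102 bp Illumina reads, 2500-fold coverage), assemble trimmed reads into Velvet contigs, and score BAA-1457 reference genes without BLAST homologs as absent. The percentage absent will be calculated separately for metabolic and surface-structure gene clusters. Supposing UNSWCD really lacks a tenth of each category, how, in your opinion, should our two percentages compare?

Illumina sequencing samples fragments from across the genome, and Velvet joins overlapping sequence into contigs, breaking mainly where coverage fails or repeats cannot be resolved. A reference gene is then scored as present if BLAST finds a homolog in those contigs. It need not be assembled in one piece or alongside its usual neighbours.

Gaps or assembly errors could in principle make a gene look absent. To distort this comparison, they would have to remove nearly all recognisable sequence from an appreciable number of genes, and do so more often in one category. Surface-structure clusters are the likelier candidates, because they can be AT-rich and contain homopolymer tracts or duplicated genes.

The design leaves little room for that. Ten PCR cycles introduce only modest bias, and at 2500-fold coverage even a region underrepresented twentyfold would still be read about 125 times. Paired reads from 350 bp inserts span short repeats and homopolymer tracts. Longer repeats may break contigs, but they usually collapse into a copy that BLAST still finds, and a typical gene of roughly 1 kb split between two contigs still gives substantial matches. Misplacing a sequence does not remove it either. With ordinary Velvet settings suited to the depth, the occasional missed gene should be a small addition to a true loss of one in ten.

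The two percentages should therefore be about equal, each close to 10%. If one category contains few genes, its percentage will move in coarser steps, so report the counts alongside the percentages. The draft assembly is adequate for this comparison, and closing the genome would be unlikely to change the result.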